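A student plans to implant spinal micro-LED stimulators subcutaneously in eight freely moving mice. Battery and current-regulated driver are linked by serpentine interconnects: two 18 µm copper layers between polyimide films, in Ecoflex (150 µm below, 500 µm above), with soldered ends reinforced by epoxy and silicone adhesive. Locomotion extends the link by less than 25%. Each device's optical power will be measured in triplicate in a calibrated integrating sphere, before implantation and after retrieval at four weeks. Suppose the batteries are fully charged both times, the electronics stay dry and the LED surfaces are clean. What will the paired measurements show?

Let's follow the energy from the battery to the sphere. We start with a full charge both times, so the supply voltage is essentially the same. Current then crosses the solder joints and serpentines, and with dry electronics it has no leakage path. All we lose there is a little voltage, as heat.

Could four weeks of movement enlarge that loss? We should allow for roughly hundreds of thousands of strides, and copper does fatigue. However, a 25% extension of the link is not a 25% strain in the metal. Serpentines in soft Ecoflex open by bending and twisting, typically leaving the copper with a few tenths of a percent or less, and ordinary strides will sit below the maximum. The polyimide supports the copper against cracking, and the soldered ends, where stress concentrates, are reinforced. The exact fatigue margin depends on the loop geometry, but this construction is suited to the job.

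Next we reach the driver, which holds the current fixed as long as it has enough voltage. As a rough estimate, these traces have a resistance below an ohm, so even doubling it at 20 mA costs under 20 mV, against likely headroom of hundreds of millivolts. We would need a nearly severed conductor to lose regulation, and that would appear as flicker or a dead device. The same current therefore reaches the LED, which should age very little in four weeks. Its light leaves through a clean surface, and the sphere collects it largely regardless of direction.

So we expect the paired measurements to show essentially unchanged optical power, with differences of roughly a few percent from mounting and calibration and no systematic decline across the eight devices. Gently stretching each link during the final reading would confirm that it also conducts when extended.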